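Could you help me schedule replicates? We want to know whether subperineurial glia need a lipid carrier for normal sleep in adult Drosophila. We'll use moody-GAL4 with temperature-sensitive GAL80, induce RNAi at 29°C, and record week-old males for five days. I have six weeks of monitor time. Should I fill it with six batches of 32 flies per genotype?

All six batches would inherit one assumption, that a label selects only the cells it is named after. Identifying traits often prove less exclusive in new surroundings, and replication just makes a misattributed effect more precise. Even ancient faeces with apparently human sterols can be rich in dog DNA, possibly because dogs shared people's food. It takes an unrelated identifier to expose the conflict.

For you, the risk is crediting subperineurial glia with a sleep effect from other cells. In larval brains 24 hours after hatching, moody-GAL4 labels most subperineurial glia plus nearly half of neuropil glia. I can't assume those proportions in adults, but I would check before booking everything.

Begin with the driver crossed to UAS-histone-RFP, using week-old males given the same food and temperature shift. Stain for Repo, assign glial subtypes from anatomy alone, and tally labelled nuclei, keeping brain and nerve cord separate. If a second population is substantially labelled, reserve monitor time for knockdowns with verified drivers that distinguish it, and then divide your replicates among those genotypes.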